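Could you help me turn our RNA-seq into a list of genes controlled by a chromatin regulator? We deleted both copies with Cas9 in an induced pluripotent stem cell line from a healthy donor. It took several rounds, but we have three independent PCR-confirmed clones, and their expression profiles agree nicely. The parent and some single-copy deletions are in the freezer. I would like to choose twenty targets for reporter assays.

Before ranking targets, sequence the genomes of the parent, knockouts and single-copy controls. All three knockouts could have lost heterozygosity across a chromosome arm, perhaps because only such cells survived. Their shared expression changes could then reflect newly homozygous variants, which your PCR cannot reveal.

At the parent's heterozygous sites, plot alternate reads divided by total reads along every chromosome. Look for runs shifting from 0.5 to 0 or 1. Runs confined to knockouts suggest selection. If you find runs, compare each knockout with its own add-back, and choose rescued targets, claiming regulation only in that background.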